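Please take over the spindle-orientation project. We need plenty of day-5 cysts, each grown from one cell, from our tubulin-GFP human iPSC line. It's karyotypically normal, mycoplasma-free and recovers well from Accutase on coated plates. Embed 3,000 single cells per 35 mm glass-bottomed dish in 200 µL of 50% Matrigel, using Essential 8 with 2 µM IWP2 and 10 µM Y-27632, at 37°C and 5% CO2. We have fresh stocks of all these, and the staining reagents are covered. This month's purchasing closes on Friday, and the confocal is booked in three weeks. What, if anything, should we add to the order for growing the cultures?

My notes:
On paper everything is here, since pluripotent cells in Matrigel polarize and open a lumen without much encouragement. What I have to decide before Friday is whether anything could leave me with empty dishes and no way to buy a remedy.

Half-strength Matrigel is soft, but should set at ordinary stock concentrations. Some cells may sink and spread on the glass, which prompt warming will limit, and that needs no purchase. IWP2 blocks Wnt secretion and should help restrain differentiation, while the FGF2 and TGF-beta in Essential 8 sustain pluripotency. I see no missing signal for lumen formation.

Survival of the founders bothers me more. Good recovery on coated plates comes from cells that attach, spread, find neighbors and condition their medium. Mine will sit roughly 400 µm apart in gel, and each must get through its first divisions alone. Y-27632 suppresses the contraction-driven death after dissociation, but doesn't cover every other stress. Essential 8 has no albumin to carry lipids, buffer oxidative damage or bind excess hydrophobic drug, and these dishes will be at atmospheric oxygen. Cloning in this medium is possible, but it may be less forgiving, though labs report mixed results on whether albumin helps, and nothing I've been told shows that this line manages it in 3D. I could afford to lose most of 3,000 cells, though not nearly all of them. Seeding much more densely would invite aggregates and undermine the single-cell origin.

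I'd guess the recipe is more likely to work than not, but poor outgrowth is a real risk, and a five-day trial will finish after purchasing closes. I'll add one kit of an albumin-containing medium, mTeSR1, to Friday's order. As soon as it arrives I'll run it beside Essential 8, with the same gel and inhibitors, and count day-5 cysts with a single lumen. If Essential 8 gives plenty I'll keep it, and otherwise I'll seed the confocal batch in mTeSR1, provided it does better.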